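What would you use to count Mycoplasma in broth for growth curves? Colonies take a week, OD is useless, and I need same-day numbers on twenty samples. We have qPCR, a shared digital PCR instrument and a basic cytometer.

I'd use qPCR for a single-copy gene, since it covers the whole growth curve in about three hours. Mycoplasma are too small for most basic cytometers.

1. Mix well, take 50 µL of culture and heat it at 95 °C for 10 minutes.
2. Dilute 1:20 to reduce broth inhibition, checking once that 1:100 gives the same corrected count. If it doesn't, use a column extraction.
3. Run 2 to 5 µL in duplicate, with standards and an uninoculated broth blank.

Use the digital instrument once to calibrate your standard, or whenever you need to resolve differences under twofold. Genome counts include dead cells and will miss the decline phase, so plate a few time points from the first curve for comparison.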